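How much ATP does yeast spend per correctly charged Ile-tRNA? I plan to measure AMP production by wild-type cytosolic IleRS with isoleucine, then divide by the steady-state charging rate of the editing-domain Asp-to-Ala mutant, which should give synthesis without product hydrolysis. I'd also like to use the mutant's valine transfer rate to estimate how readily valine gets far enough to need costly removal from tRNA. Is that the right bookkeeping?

That denominator would inflate your cost three- to fourfold, because the yeast mutant makes Ile-tRNA that much more slowly than wild type at steady state. Divide AMP formation by Ile-tRNA formation for the same protein under identical conditions.

For the valine branch, you need the mutant's own isoleucine transfer rate as the reference. The equivalent substitution slows transfer in a eukaryote-like bacterial IleRS, which is reason to check yours. You can't simply scale by the turnover drop, since transfer isn't what limits wild-type turnover.

Preform the adenylate, mix excess enzyme with limiting labelled tRNA in a rapid-quench instrument, and fit a single exponential. Start with isoleucine on both proteins, sharing one tRNA batch. Double the mutant concentration, continuing upward until the rate stops rising, and sample later if it remains slower. Then run valine on the mutant, expecting a rate close to its isoleucine rate.

Build your ATP budget from wild-type AMP and charging rates, and use the within-mutant ratio as your estimate of relative valine transfer.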